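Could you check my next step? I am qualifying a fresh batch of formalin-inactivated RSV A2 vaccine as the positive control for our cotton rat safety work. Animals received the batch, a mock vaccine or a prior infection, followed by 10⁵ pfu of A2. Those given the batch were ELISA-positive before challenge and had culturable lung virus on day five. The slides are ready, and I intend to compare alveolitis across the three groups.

Rejecting this experiment because the challenge matches the vaccine would waste good animals. Matching causes trouble with potent vectored vaccines, which protect nearly every seroconverter and leave no infected responders to examine. Those need marginal doses plus a subgroup B challenge. Your vaccinees had antibodies and live lung virus, so that difficulty is absent. Proceed as intended. Have the slides scored blind, compare groups with a rank-based test, and accept the batch if its alveolitis significantly exceeds that after both mock vaccination and prior infection.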